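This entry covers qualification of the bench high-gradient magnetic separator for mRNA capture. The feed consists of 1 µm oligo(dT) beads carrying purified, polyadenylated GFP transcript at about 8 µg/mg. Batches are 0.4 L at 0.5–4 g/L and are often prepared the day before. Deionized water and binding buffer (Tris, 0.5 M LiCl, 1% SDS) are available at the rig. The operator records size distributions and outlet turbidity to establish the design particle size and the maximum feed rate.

1. **Run loaded beads in binding buffer, and design for single beads.** This choice matters most. Although low salt ought to favor repulsion, loaded beads can agglomerate to some 3–6 µm after a few minutes in well-stirred water. In binding buffer they hold at around 1.1 µm. Agglomerates are easier to retain, so a feed rate approved in water may lose beads in production. Carboxyl beads are unsuitable stand-ins because they do not show this behavior.

2. **Calibrate the probe in water.** Apply P/V = ρ·cp·ΔT/Δt, with density ρ and specific heat capacity cp, because dial settings do not give delivered power. A rise of about 0.7 °C per minute corresponds to 50 kW/m³.

3. **Sonicate each batch for one minute at about 50 kW/m³ before running.** Stirring alone does not give a reproducible starting size.

4. **Redisperse all stored material.** Even overnight refrigeration in binding buffer can double the median. Freezing also causes clumping, and freeze-drying is worst. Give freeze-dried beads ten seconds at about 1,350 kW/m³ in 15 mL.

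5. **Size at once, then every five minutes under stirring.** Start with 4 g/L, where growth would appear soonest, and confirm the readings microscopically.

6. **Sample the feed throughout separation.** Agglomeration reduces turbidity without removing mass and also increases capture, distorting the breakthrough curve. If the median moves, repeat sonication or use the measured distribution in the model.

7. **Verify binding capacity.** The mild treatment should preserve it. The effects of intense sonication and drying are not established, and neither is the integrity of bound RNA, so examine eluted RNA by electrophoresis if it will be used.

8. **Qualify other liquids and beads separately.** This guidance rests on one bead type with purified RNA. Lysates may differ, and dilute wash and elution buffers may resemble water. Linking by RNA and stabilization by SDS are inferred, so add unloaded oligo(dT) beads and detergent-free buffer when diagnosing a cause.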